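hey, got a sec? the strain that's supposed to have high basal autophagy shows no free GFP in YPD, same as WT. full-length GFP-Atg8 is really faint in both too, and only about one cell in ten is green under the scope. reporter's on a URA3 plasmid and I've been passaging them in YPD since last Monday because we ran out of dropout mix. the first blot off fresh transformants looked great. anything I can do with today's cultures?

You can rescue the strains from them, but I wouldn't use them for the comparison. Most cells have almost certainly lost the plasmid in YPD, leaving too little reporter to see free GFP. Loading more might give you a hint, but nothing worth quantifying.

- You can select today without dropout mix. Use 0.67% yeast nitrogen base with ammonium sulfate, 2% glucose and 0.5% casamino acids, adding tryptophan and adenine if needed. Minimal medium with just your strains' required supplements, minus uracil, also works.
- Streak both cultures on that. The green tenth should give colonies in two or three days, and you can check three per strain for fluorescence. For a quicker look, wash some cells and grow them in selective liquid for a day or two, diluting once.
- If you still have the original transformant plates or frozen stocks, start from those instead. Retransform if the recovered cells stay dim.

For the repeat, grow overnight under selection, then give them just two or three doublings in YPD and harvest at an OD600 of about 0.5 to 0.8, since denser cultures start inducing autophagy. Check that most cells are green, and include WT starved of nitrogen for three hours as a positive control.

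Freeze stocks once they're back, and consider integrating the reporter if you'll be working in YPD regularly.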